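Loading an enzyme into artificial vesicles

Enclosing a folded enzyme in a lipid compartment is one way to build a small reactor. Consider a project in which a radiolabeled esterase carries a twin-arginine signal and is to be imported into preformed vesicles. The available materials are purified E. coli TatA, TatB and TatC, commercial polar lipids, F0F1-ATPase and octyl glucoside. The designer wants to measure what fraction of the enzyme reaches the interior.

Supply the glycolipid MPIase, purified from E. coli. It appears to recruit precursors to the membrane, and the listed materials alone give essentially no import.

First form TatABC/F0F1 proteoliposomes by removing the octyl glucoside with Bio-Beads. Separately make donor liposomes carrying MPIase and dioleoylglycerol, each at 25% of phospholipid. Combine four parts proteoliposomes with one part donor, by phospholipid, to reach about 5% each. Freeze, thaw and sonicate three times, then extrude through 0.4 µm pores. Dioleoylglycerol helps hold the proton gradient but cannot substitute for the glycolipid.

Incubate with cargo, 1 mM ATP, 1 mM MgSO4 and an ATP-regenerating system for 45 minutes at 37°C, then digest with proteinase K. The imported fraction is protected cargo divided by input, adjusted for gel loading. Include full-length cargo, since its signal may stay attached.

Expect modest filling. Support comes from one laboratory and two substrates, so verify that esterase protection disappears with dioleoylglycerol-only donors, with a protonophore, and with detergent during digestion.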